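A yeast biologist naturally assumes that spinning stress granules out of broken cells collects the proteins in them. Yet a protein that visibly clusters under mild heat can be missing from the pellet while standard markers remain. Its hold probably fails as the cells are broken.

Someone harvesting cells from heart tissue in serum-free medium may likewise blame falling yields on exhausted tissue. But the harvesting enzyme probably takes the dish's adhesive coating too, leaving new cells no foothold. In both cases, handling seems to remove something delicate, and the specimen gets the blame.

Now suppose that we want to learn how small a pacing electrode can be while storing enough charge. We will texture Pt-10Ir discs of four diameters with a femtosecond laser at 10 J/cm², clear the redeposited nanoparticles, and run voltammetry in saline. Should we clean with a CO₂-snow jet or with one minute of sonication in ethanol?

Here too, a removal step comes before the measurement, and forces that dislodge dirt can dislodge anything else that is exposed. Cleaning is our enzyme, and the fine texture is our coating. The big pillars, like the granule markers, survive to reassure us. We would underestimate charge storage and design a needlessly large electrode.

The biologists can crosslink or recoat, but we need a gentler cleaner. At this fluence, one minute of sonication can snap off 5–10 µm pieces of texture, lowering charge storage and capacitance while the surface looks intact. Take the snow jet, which stabilizes the surface about as well and generally preserves more performance. It still removes pieces up to 2–4 µm, so image the same spots before and after spraying, and use the mildest setting that clears the nanoparticles.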